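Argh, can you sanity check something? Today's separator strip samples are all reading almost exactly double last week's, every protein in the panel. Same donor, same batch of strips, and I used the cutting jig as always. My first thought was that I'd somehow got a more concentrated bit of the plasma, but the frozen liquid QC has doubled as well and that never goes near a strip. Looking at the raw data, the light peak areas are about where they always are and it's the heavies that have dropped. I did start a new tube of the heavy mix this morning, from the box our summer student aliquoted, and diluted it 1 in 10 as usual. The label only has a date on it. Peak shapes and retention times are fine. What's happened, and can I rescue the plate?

You almost certainly added half the usual amount of heavy standard, which doubles every light-to-heavy ratio. The steady light areas and doubled liquid QC clear the strips, and the plate should be rescuable.

The likely causes, in order, are these:

1. The student's aliquots are half strength, perhaps already diluted or reconstituted in twice the volume. Check their notebook and set the box aside.
2. Today's dilution or spike volume was off. Check the pipette settings and make a fresh dilution.
3. The tube wasn't fully thawed and mixed, or peptide stuck to the plastic. Adsorption fits less well because it usually hits hydrophobic peptides hardest.

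To separate these, spike equal portions of one digest with today's working mix, a fresh dilution from the same tube, a second student aliquot and a trusted stock. If only the trusted stock reads normally, it's the box. If only today's mix is low, it's your dilution. If both preparations from today's tube are low, it's that tube.

Then multiply today's results by the measured ratio of today's heavy signal to the trusted one, probably about 0.5. Check that the QC returns to range and the weakest heavies still integrate cleanly, and record the correction. Without trusted stock, derive the factor from the QC's historical mean, though it then stops being an independent check. If calibrators on this plate got the same mix, quantifying against them cancels the error without further correction.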